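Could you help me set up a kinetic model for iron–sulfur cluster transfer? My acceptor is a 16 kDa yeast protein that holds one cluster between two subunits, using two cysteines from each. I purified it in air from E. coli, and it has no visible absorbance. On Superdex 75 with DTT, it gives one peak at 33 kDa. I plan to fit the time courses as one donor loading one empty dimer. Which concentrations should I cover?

Those shared cysteines could be holding colorless zinc, which DTT would leave in place. Your acceptor may really be two monomers, so settle that before choosing concentrations.

Incubate it overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, then rerun it against equally concentrated untreated protein. Check that a folded mutant with alanines replacing those cysteines is monomeric either way. Remove the chelator and reconstitute anaerobically. If stripping gives monomer and cluster restores only the wild-type dimer, measure transfer with stripped monomer and include dimerization in your model.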